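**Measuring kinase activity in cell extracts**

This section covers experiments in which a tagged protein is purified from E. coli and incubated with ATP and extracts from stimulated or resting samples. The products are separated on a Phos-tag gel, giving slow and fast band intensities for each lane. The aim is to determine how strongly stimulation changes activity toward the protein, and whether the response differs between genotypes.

Always measure the starting shift. A substrate can be phosphorylated inside E. coli even if it has no kinase domain. Reading endpoints alone then overstates activity and compresses fold differences. Evidence for how common or large this effect is remains limited, so every batch needs checking.

1. **Test the purified protein.** Run it with and without phosphatase on Phos-tag and conventional gels. A slow band confined to Phos-tag and sensitive to phosphatase reveals existing phosphate. If none appears, continue at step 5.
2. **Remove that phosphate to free occupied sites.** Use alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, containing 1 mM MgCl₂. Pilot the dose and duration, starting from six hours at 37 °C, and stop when the slow band no longer decreases. Keep a mock sample, and look for degradation or precipitation. Omit steps 2–4 if your kinase needs a priming phosphate.
3. **Purify the substrate again.** Carried-over phosphatase would erase new product. Use Ni-NTA for a His tag, making sure the phosphatase does not share it. Dialyze into a kinase-compatible buffer without phosphate or EDTA.
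4. **Repeat the Phos-tag check before aliquoting.** Some phosphate may survive treatment.
5. **Use one batch throughout, because baselines may differ.** Begin with 2 µg substrate, 30 µg extract protein and 50 µM ATP for three hours at room temperature. Include a no-extract control and a complete reaction stopped at time zero.
6. **Score only the increase.** Calculate f = slow/(slow + fast) and report f(end) − f(zero), since the extract did not produce the initial shift.
7. **Verify the comparison.** Place stimulated and resting samples of each genotype on the same gel to avoid differences between runs. Check loading conventionally, and confirm that phosphatase reverses the added shift.

The net change reflects all the kinases and phosphatases in the extract, so do not assign it to a particular enzyme.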